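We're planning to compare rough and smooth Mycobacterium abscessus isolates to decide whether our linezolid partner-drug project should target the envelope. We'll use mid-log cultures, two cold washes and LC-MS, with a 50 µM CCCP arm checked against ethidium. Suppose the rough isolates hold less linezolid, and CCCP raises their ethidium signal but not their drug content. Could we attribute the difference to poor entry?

You would be diagnosing by elimination, with the rival explanation dismissed by a treatment tested on a different molecule. Whenever such a treatment misses its intended effect, the remaining explanation wins without any evidence of its own.

In your design, poor entry wins whenever CCCP fails to reveal export. You could then spend the project on the envelope while a pump keeps the drug level low.

That is a real possibility with this organism and drug. CCCP can increase ethidium and leave linezolid untouched even where genetic tests implicate an MmpL transporter. We don't know why or how often. Your result would therefore exclude neither efflux in general nor proton-driven families such as MmpL.

Before choosing a target, silence candidate transporters in both backgrounds for 18–24 hours, with non-targeting controls. Split each culture, fix half in 4% paraformaldehyde for an hour, and expose both halves to 20 µM linezolid for four hours. Divide depleted by undepleted accumulation within each half, since fixation shifts the baseline. A ratio above one only in live cells suggests export. A ratio above one in both suggests that depletion has made the envelope leaky. For any apparent pump, complement with active and transport-inactive versions at similar expression, and check that only the active one lowers linezolid again.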